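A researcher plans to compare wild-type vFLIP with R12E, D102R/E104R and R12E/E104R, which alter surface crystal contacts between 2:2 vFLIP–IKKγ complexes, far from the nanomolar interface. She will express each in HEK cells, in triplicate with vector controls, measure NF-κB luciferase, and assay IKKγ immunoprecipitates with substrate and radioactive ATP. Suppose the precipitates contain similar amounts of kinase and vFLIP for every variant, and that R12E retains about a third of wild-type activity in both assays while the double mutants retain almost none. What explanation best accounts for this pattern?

The best explanation is that the crystal contacts reflect a functional higher-order assembly. Binding of vFLIP to IKKγ is not sufficient on its own, and the 2:2 complexes must also associate with one another to activate the kinase efficiently.

The main alternative is that the substitutions simply destabilise vFLIP or prevent its recruitment. In that case, less mutant vFLIP would come down with IKKγ. Instead, the precipitates contain similar amounts of vFLIP and kinase, as expected for surface changes far from a tight binding interface. The complexes therefore form but have less activity for the same amount of kinase. Agreement between the kinase assay and the reporter also places the defect at IKK activation, rather than at a later step in transcription or luciferase production.

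The graded losses fit an assembly held together by several weak contacts. R12E would weaken the association enough to leave about a third of the activity, while two charge reversals would disrupt it almost completely. Clustering could plausibly activate IKK by bringing kinase subunits close enough to phosphorylate one another.

These assays do not measure assembly directly, so that step remains an inference, and the same surfaces could instead bind another factor. However, finding that several changes chosen to disrupt packing all impair activation while preserving binding makes the loss of higher-order assembly the most economical explanation.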